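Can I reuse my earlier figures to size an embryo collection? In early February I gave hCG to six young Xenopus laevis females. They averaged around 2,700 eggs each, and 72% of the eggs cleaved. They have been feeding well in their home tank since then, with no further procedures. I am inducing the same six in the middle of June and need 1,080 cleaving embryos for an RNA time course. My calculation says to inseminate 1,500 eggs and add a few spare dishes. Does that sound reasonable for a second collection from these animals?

Go ahead with 1,500 eggs and your spare dishes. The calculation, 1,080 / 0.72, is the right one, and February's cleavage proportion is your best available estimate.

Reusing females does call for different planning when the second induction comes just seven days after the first. Egg numbers then stay about the same, but fertilisability may be lower. People on that schedule can cautiously budget for about two-thirds of the first cleavage proportion, although the drop is not firmly established.

Your frogs will have had more than four months off, which is longer than the usual three-month rest. June is therefore an ordinary induction of rested animals, and there is no reason to discount either the egg count or the cleavage proportion. Doing so would only cost you extra dishes and sorting time.

Take the normal precautions. Spread the eggs over several females, and label the dishes by mother, because even a rested frog can produce a poor clutch. Inspect the first divisions promptly, and fertilise more eggs if you are running below your target.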